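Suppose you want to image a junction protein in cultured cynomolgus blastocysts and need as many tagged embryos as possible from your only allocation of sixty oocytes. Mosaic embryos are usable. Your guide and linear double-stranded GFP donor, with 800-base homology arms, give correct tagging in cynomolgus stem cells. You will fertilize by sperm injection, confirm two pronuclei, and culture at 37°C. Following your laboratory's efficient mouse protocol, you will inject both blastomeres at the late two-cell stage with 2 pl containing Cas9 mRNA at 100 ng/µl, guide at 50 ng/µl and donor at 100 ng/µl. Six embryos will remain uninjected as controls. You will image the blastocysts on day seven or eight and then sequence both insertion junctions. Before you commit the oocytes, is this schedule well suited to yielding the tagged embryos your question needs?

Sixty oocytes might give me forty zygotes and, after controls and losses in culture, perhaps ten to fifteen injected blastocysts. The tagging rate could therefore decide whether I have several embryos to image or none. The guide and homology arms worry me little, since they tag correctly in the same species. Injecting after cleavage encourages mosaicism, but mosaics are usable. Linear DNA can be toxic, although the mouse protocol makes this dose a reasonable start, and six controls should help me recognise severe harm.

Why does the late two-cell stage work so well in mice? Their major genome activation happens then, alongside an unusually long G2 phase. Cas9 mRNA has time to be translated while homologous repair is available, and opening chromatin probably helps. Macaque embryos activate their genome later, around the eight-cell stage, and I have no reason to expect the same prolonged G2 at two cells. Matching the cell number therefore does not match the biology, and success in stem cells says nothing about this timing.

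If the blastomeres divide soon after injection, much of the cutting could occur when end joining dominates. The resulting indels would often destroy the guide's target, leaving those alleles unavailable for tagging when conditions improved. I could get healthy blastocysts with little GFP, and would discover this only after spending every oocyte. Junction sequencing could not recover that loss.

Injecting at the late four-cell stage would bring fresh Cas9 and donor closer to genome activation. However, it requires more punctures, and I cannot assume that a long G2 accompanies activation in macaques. Is there any reason to wait for cleavage at all? More blastomeres offer more chances, but that helps only if each remains nearly as easy to tag as the zygote. Developmental timing cannot tell me whether it does. What has been found experimentally in this species is that zygote injection gives the most knock-in with reagents like mine, two-cell injection much less, and four-cell injection the least. Moving towards genome activation therefore risks making matters worse. The reason is unknown and the ranking has had little testing across loci, so I take it as a default without expecting a particular gain.

A later stage would have to beat a zygote group from the same collection before I adopted it, and I have no embryos to spare for that check. I will look for two pronuclei from about six hours after sperm injection and inject each zygote once they appear, leaving the six controls untouched. Each will receive 2 pl of the existing mixture, with Cas9 mRNA and donor at 100 ng/µl each and guide at 50 ng/µl. That gives these sixty oocytes their best prospect of yielding something to image.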